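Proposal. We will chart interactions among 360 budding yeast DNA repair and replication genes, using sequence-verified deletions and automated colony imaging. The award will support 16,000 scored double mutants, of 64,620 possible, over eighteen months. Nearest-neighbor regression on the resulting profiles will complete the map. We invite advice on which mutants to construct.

Review. Three quarters of this map will depend on comparisons between partial profiles. Such comparisons draw only on jointly observed entries, which dwindle quadratically as random sampling thins. Spreading these mutants at random would leave two genes about 22 mutual partners, and equal quotas per gene would not raise that average. Poorly chosen neighbors would probably then obscure links between repair pathways.

With this much unmeasured, a random panel with complete profiles can outperform scattering. Since not every group finds this, the applicants should first compare the designs by repeatedly masking a similar dense map to 25%. Given a favorable result, I recommend crossing 46 randomly drawn genes with all 359 others, for 15,479 distinct mutants. The other 521 should be random pairs outside the panel, hidden from neighbor selection and regression and used solely to test the predictions.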